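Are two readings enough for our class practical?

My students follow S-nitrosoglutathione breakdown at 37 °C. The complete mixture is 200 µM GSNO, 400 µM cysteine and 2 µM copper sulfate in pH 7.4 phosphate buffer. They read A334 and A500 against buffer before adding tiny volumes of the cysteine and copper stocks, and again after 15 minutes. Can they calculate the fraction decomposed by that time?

Yes, the usual endpoint calculation is suitable. Late readings become misleading when a thiol reacts with selenite, at around 10 µM or more, forming secondary products that raise A334 again after the GSNO has gone. Your mixture contains no selenite, so those products cannot form, and such a small amount of copper contributes little absorbance.

Have the students calculate A = A334 − A500 at both times, then take (A_start − A_15min)/A_start. They can report that value directly as the fraction of GSNO decomposed at 15 minutes.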